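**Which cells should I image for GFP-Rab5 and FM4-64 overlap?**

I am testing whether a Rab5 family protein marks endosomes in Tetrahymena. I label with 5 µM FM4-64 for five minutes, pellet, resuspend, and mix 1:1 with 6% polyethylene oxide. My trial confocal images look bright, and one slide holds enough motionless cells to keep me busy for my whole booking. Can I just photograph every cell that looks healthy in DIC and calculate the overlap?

**Accepted answer**

Choose them in the FM4-64 channel, because looking healthy in DIC is not enough. Immobilized Tetrahymena can form what appear to be multivesicular phagosomes, especially after sitting in polyethylene oxide. These gather dye, and your software will count them as endosomes. If they lack Rab5 and contain a fraction f of the dye, your dye overlap shrinks by a factor of 1 − f.

First watch a practice slide for phagosome-sized, stained bodies with little vesicles inside. Regular food vacuoles and the usual posterior clump of endosomes don't count. Decide your rejection rule, and retire future slides before the age at which these bodies became common.

Then start imaging promptly, since endosomal Rabs colocalize within ten minutes. With GFP hidden, search each cell from top to bottom, and **take only those with few or no such bodies**.

Acquire both colors simultaneously in one plane and threshold them separately. Divide each channel's intensity in the shared pixels by its total within its own mask.

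The evidence for this artifact is descriptive, so graph your own overlap and rejections against minutes since mounting.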